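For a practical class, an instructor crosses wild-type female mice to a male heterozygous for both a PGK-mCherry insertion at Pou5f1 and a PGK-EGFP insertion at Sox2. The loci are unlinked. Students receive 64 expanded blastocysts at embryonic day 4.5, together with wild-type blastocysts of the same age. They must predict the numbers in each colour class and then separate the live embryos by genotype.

Use the ordinary Mendelian prediction of about 16 embryos per class, and sort directly by colour.

Question 1: Why can colour stand for genotype in this class?

Answer: The embryos are expanded day 4.5 blastocysts, so both reporters should already be on. Colour misleads when embryos are examined before a host gene becomes strongly transcribed, because an inserted PGK cassette can remain weak until then. Onset is around the 8-cell stage at Pou5f1 and in the blastocyst at Sox2. Morulae from this cross would therefore be roughly half red and half dark, but these embryos have passed that interval. Their mothers are wild type, so the eggs contributed no fluorescent protein either.

Question 2: How are the expected numbers calculated?

Answer: For each reporter, multiply the transmission probability, 0.5, by the fraction of carriers detectable, which is now close to 1. Each colour should appear in half the embryos. Since the loci assort independently, the red-only fraction is 0.5 × (1 − 0.5), and the green-only fraction is the same. The fraction with both colours is 0.5 × 0.5, and the fraction with neither is (1 − 0.5) × (1 − 0.5). Each equals one quarter, giving 16 of 64, with a few more or fewer by chance.

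Question 3: What should students do at the microscope?

Answer: First, image the wild-type blastocysts in both channels to establish background. Second, image each test embryo with the same settings, focusing through its whole depth. Third, move it into one of four labelled drops. Red embryos carry the Pou5f1 insertion, green ones carry the Sox2 insertion, those with both colours carry both, and dark ones carry neither. Fourth, check that each colour appears in roughly half the total. Finally, genotype a few from each drop as routine confirmation. No extra culture or timing correction is needed.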